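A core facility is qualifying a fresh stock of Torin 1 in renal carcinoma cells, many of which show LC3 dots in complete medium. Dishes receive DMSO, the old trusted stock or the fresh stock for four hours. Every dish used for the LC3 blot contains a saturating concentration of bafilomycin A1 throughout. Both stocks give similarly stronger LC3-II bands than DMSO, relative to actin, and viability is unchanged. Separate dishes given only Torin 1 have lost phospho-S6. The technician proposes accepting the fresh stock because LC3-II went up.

The proposal can be checked by working out what determines the band intensity.

1. Let L be the amount of LC3-II per cell, f its formation rate and k its clearance rate constant. Production and destruction together give dL/dt = f − kL.

2. With working lysosomes, the level settles where these terms balance, at L = f/k. If a drug multiplies formation by a and the clearance constant by b, the treated-to-vehicle ratio approaches a/b.

3. That ratio is below one whenever b exceeds a. This can happen in cells with high basal flux, and it is why a rule demanding more LC3-II can reject an active mTOR inhibitor. It requires lysosomes that are able to degrade the protein.

4. Here, every LC3 dish contains saturating bafilomycin for the whole exposure. Lysosomal degradation is blocked, so k is approximately zero in all groups and faster clearance cannot lower the band.

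5. The equation reduces to dL/dt = f. Starting from a common level L0, and treating formation as roughly constant, the DMSO dishes reach L0 + ft after time t, while the drug dishes reach L0 + aft.

6. Subtracting gives a difference of (a − 1)ft. This is positive when the drug increases formation, whatever the starting level. A stronger band therefore has its usual meaning, even though these cells began with many dots.

7. To apply this, divide each LC3-II signal by its actin signal on an unsaturated exposure, then divide by the corresponding DMSO value. Check that the fresh stock gives a ratio above one and within the facility's range for the trusted stock.

The two stocks raise the band similarly, the cells remain viable, and phospho-S6 is lost in the separate dishes. The technician can accept the stock as active in the usual way. Measuring its potency would require a dilution series with a phosphorylation readout.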